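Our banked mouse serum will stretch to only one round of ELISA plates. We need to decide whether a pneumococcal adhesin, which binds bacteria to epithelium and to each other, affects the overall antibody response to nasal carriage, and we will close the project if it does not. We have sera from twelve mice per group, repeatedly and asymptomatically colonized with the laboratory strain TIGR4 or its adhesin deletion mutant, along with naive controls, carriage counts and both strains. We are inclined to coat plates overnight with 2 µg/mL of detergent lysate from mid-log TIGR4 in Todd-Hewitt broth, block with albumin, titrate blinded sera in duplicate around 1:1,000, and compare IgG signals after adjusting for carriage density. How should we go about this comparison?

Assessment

The antibodies in these sera were raised against pneumococci living on nasal epithelium, where they settle into attached aggregates and biofilms. Over days in that cooler, nutrient-poor setting, they slow their growth and change their metabolic and surface proteins. Mid-log broth cells make a substantially different mixture, and our plates can detect only antibodies whose targets are in the coating.

Would that mismatch affect both groups equally? Probably not, because an adhesin that joins bacteria to each other helps establish the biofilm state. Wild-type carriage may elicit more antibody against biofilm proteins, while the mutant presents something closer to dispersed cells. Broth lysate would mostly report on shared antigens, so the groups could look alike despite a real difference. We would then close the project with no serum left to check.

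Antibody against the adhesin itself could favour the wild-type group, but one protein should contribute little to a whole lysate unless it is strongly immunodominant. Carriage density is also manageable, since we have the counts. Because the adhesin may act through density, the adjusted comparison asks about response at equal bacterial load, while the unadjusted one gives the overall effect.

Dilution matters more. Asymptomatic carriage generally elicits modest serum IgG, so a narrow titration around 1:1,000 could leave both groups near the naive background, again producing a misleading tie.

We should therefore change the coating before thawing any serum, since a false negative with broth lysate alone is a serious risk, though far from certain. We would grow TIGR4 as a mature surface biofilm and coat its lysate alongside the mid-log lysate at equal protein concentration, testing every blinded serum and the naive controls on both in our single round. As one precaution, we should start titrations near 1:100, using fewer, wider steps to conserve serum. Closing the project would be justified only if colonized mice respond clearly above background and the confidence intervals exclude a worthwhile group difference on both coatings.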